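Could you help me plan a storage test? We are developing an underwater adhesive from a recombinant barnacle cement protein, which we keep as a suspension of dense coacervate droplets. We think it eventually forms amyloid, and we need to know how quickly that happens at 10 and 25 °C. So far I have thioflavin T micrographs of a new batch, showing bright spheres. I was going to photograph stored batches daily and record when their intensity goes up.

Base the test on fluorescence from the entire suspension. Your spheres are luminous already, and they could look just the same after fibrils develop, leading you to overestimate storage life. Evidence for that behaviour is limited and may not extend to cement proteins, so take photographs in parallel to find out.

1. Prepare sealed plates at each temperature with 20 µM thioflavin T, handling them identically. Starting at mixing, read every quarter hour with 440 nm excitation and 485 nm emission.
2. Subtract the signal of protein-free formulation containing dye.
3. Once a clear rise has levelled off, scale the fresh suspension to zero and the plateau to one. Report when each curve crosses 0.5, using several batches. Conversion begins before this half-time, so it is not itself an expiry date.
4. Confirm by negative-stain electron microscopy that storage produces new, unbranched fibrils, including in undyed material.
5. Spike extra wells with preformed fibrils, which should bring the rise forward.

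If the traces stay flat, examine grids at successive ages, because some fibrils bind the dye poorly.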